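A sample doesn't stop changing just because nobody is measuring it yet. Today's reading gave me an example: platelets in citrated blood clump while the tube turns on a mixer, so within hours a healthy donor can appear short of them. The loss varies between people, which makes any standard correction rough. It's better to prevent it.

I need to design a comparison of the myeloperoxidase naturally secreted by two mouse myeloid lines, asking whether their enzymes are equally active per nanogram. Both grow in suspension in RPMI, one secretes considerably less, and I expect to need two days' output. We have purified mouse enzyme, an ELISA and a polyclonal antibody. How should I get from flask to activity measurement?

My sample's clock starts at secretion, well before I pick up a pipette. The flask corresponds to the rotating tube, working enzyme to single platelets, and the two lines to donors with different losses. Prompt counting helps with blood, but prompt assaying won't undo two days in culture.

In the few lines where this is known, hydrogen peroxide in the medium irreversibly inactivates secreted myeloperoxidase to differing extents, and the ELISA includes the casualties. I should suspect that in these mouse lines too. The low secretor would probably lose more, and I'd wrongly report an inferior enzyme.

To find out, I'll grow both in complete medium away from light, with a catalase series starting near 0.5 µM and a control without it. I'll change the medium every 24 hours, add 50 nM catalase to each harvest, and pool identically. Catalase would rob the activity assay of peroxide, so I'll bind the enzyme to plates coated with 2 µg/mL antibody and wash first. I'll attribute a gap to the enzymes only if it persists at saturating catalase.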